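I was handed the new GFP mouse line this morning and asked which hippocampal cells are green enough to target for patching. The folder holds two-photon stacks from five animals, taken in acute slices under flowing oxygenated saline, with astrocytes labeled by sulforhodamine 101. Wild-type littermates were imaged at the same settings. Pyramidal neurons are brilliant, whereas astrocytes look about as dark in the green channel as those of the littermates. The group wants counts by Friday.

I will count these stacks as they are, setting the threshold from the littermates. Bright neurons beside dark astrocytes would worry me in aldehyde-fixed sections stained with anti-GFP, where masked epitopes can apparently hide expressing astrocytes. There I would compare heated and unheated neighbors before trusting a negative. But these slices were alive, and the signal is GFP's own fluorescence. With no fixative and no antibody, there is nothing to unmask. I will tally green cells by type and, if the counts match my first impression, recommend the line for targeting neurons.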